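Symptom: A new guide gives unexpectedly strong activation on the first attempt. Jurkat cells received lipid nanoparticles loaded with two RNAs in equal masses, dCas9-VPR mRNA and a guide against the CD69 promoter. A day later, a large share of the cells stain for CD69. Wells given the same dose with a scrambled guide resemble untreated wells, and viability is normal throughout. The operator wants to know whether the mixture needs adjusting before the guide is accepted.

Action: Subtract the percentage of CD69-positive cells in the scrambled wells from that in the targeting wells, and accept the guide if the difference holds in independent repeats. Use the same live-cell gate and staining threshold for both. The mixture can stay as it is.

Strong activation from equal masses deserves suspicion when the SAM system is delivered as RNA. SAM includes a separate MS2-p65-HSF1 mRNA, and an excess of that activator can turn on a promoter with no targeting guide. It then has to be titrated by itself against a scrambled guide, starting more than a hundredfold below equal mass.

These particles contain only dCas9-VPR mRNA and guide. The activation domains are fused to dCas9, so there is no separate activator to dilute, and the SAM mixing ratio does not apply. The quiet scrambled wells also show that the particles and fusion protein are not raising CD69 appreciably by themselves.

Continue with an ordinary titration of the total dose, keeping the matched control, and use the lowest dose that gives the expression you need.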